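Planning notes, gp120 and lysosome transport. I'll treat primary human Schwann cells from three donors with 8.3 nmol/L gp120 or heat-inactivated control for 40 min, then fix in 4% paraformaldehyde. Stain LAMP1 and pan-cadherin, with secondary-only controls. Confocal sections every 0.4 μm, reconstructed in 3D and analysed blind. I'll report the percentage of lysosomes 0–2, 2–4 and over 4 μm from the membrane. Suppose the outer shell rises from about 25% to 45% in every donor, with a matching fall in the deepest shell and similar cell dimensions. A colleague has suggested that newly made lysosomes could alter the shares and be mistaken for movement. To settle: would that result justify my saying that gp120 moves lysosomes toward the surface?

I can put a size on my colleague's suggestion. Starting with 100 lysosomes, 25 of them in the outer shell, I would need about 36 new ones, all peripheral, to reach 45%. Lysosome biogenesis takes hours, so that much in 40 minutes is implausible. Addition would also dilute both inner shells proportionally, whereas my fall is confined to the deepest.

Transport easily fits the time. Motors carry lysosomes at roughly 0.5–1 μm per second, so even with long pauses a few micrometres takes seconds to minutes. Fusion with the surface would remove peripheral lysosomes, tending to understate the shift.

Could the membrane have moved toward the lysosomes instead? That would require flattening or retraction on the scale of a micrometre or two, which similar cell dimensions, including height, argue against. Axial blur will misassign some borderline objects, but should do so similarly in both conditions.

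So yes, that result would justify my saying that gp120 causes a net redistribution of LAMP1-positive lysosomes toward the surface. I can report counts per cell from the same stacks to answer my colleague. Distinguishing increased outward transport from peripheral retention would need live imaging.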